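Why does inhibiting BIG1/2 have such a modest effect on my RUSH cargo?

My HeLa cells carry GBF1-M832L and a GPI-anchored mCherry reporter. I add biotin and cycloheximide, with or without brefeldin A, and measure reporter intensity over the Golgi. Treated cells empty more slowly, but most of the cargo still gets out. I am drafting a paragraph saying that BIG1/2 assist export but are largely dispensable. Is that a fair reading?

Repeat the comparison in nocodazole before writing that paragraph. When BIG1/2 are inhibited, microtubule-dependent tubules can carry apparently unsorted cargo out of the Golgi. Your measurement counts that as successful export. What looks like a roughly twofold delay can become a block lasting the whole movie once microtubules are gone.

1. Set up control and brefeldin A groups, each with and without 10 µM nocodazole. Begin nocodazole four hours before release and leave it in. Check for scattered stacks and continued export in controls.
2. Add 10 µM brefeldin A with the biotin or five minutes later, with cycloheximide present. Keep using GBF1-M832L cells, since that mutation prevents Golgi collapse.
3. Include a group in which you wash out brefeldin A after 60 minutes while retaining nocodazole. Export should restart at close to control speed, showing that the block is reversible.
4. Image for two hours and mask all stacks with a Golgi marker. Quantify arrival too, as slow filling can resemble slow emptying.
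5. Fit F(t) = A·exp(−t/τ) + C from the peak, or from the post-washout peak. For flat traces, give the fraction retained and do not force a fit.
6. Compare τ(inhibited)/τ(control) between microtubule conditions over independent experiments. A larger ratio, or an outright block, in nocodazole suggests a bypass.
7. With microtubules intact, look for extra tubules and co-release the cation-dependent mannose 6-phosphate receptor. Sharing between these normally separate cargoes suggests failed sorting. This has been examined in few cells, so score your own carefully.
8. Image Rab11 at high resolution to distinguish attached recycling endosomes from the trans-Golgi network, where you should expect the cargo to be held.
9. Corroborate by BIG1/2 knockdown, expecting only a delay, possibly because some protein remains.

A block would show that microtubule-independent export needs BIG1/2. Because nocodazole is nonphysiological, it would not tell you what fraction of normal traffic they handle.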